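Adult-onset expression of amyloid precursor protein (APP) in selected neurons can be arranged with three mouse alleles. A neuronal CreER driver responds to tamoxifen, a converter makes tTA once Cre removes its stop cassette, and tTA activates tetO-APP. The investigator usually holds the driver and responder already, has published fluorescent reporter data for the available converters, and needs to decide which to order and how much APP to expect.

Start with ROSA-LNL-tTA, and plan on two to three times endogenous APP. The ztTA converter looks better because of its strong CAG promoter and reporter performance, but with neuronal CreER and tetO-APP it can give no detectable transgene. Failure at any step abolishes expression, so one converter's output cannot be scaled to predict another's.

Before expanding the colony, breed about four mice each as nontransgenic, responder only, converter plus responder, untreated triple heterozygotes and induced triple heterozygotes. Give a tamoxifen regimen piloted for tolerability at eight weeks, and harvest two weeks later. First ask whether any human APP is present, using 6E10 and a known positive lysate. Then measure total APP with Y188, dividing each APP/GAPDH ratio by the nontransgenic mean. A value of 1 means nothing was added. If expression is absent, check stop-cassette excision and tTA transcripts, or change converters.

The evidence against ztTA is narrow and the cause is unknown. The ranking may differ with constitutive Cre or other responders, so pilot every new combination.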